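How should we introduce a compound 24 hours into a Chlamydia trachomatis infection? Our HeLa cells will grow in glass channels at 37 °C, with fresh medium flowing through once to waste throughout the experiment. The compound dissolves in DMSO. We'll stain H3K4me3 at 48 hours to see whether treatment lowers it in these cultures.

Midcourse dosing can bring along a second intervention that shifts the controls and conceals part of an effect. In static wells of these infected cells, replacing spent medium at 24 hours partly suppresses later hypermethylation. There I would dose into the existing medium and keep untouched wells.

That problem requires dosing to change how the cells are fed. Your channels receive fresh medium before and after treatment begins, so there is no day-old medium to replace. Whatever methylation develops under flow is the baseline you want.

Simply switch reservoirs at 24 hours to the same medium containing compound or matched DMSO, at the same flow rate, and compare the two groups at 48.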